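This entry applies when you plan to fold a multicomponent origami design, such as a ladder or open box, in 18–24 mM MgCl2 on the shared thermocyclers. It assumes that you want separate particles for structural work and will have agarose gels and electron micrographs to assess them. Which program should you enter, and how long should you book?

Anneal only across the design's folding window, usually for 1–4 hours, and then cool fast. A 2.5-day ramp gives a similar monomer band with much more multimer and aggregate. This is established for only a few designs, so verify yours.

1. Place 250 µL of mixture (10 nM scaffold, 100 nM staples) in a temperature-controlled fluorometer, with both wavelengths at 350 nm, because scattering tracks assembly.
2. Denature at 67 °C and lower the temperature by 1 °C every 30 minutes. Quicker scans can displace the apparent window downward.
3. Identify the steps with strong signal growth, since most folding occurs there.
4. On the thermocycler, denature for 15 minutes at 67 °C and hold each identified step for 30 minutes. Give still-rising steps up to an hour to finish.
5. Go directly to 4 °C. This avoids both lingering warmth and slow cooling below 40 °C, either of which might be responsible for the aggregates.
6. Check purity by gel and the leading band's shape by electron microscopy, as scattering shows neither. Save the program when both pass.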